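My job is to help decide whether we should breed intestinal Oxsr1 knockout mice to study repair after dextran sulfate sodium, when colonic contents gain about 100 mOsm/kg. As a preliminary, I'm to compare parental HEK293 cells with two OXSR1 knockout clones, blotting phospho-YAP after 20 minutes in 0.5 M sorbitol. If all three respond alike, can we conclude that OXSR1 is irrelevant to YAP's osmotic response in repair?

This would test a gene's necessity under far stronger stimulation than the animal provides. A knockout only reveals the pathway in use, and an extreme input may reach the same protein by another route, hiding a requirement that holds at ordinary levels.

Our 0.5 M is five times the colonic shift. Doses of 0.2 M and up drive YAP phosphorylation higher through LATS. Matching increases in all three lines would leave the mild response untested, and we might drop the mice for no good reason.

The response known to need OXSR1 runs the other way: at 0.1 M, which matches the colon, phosphorylation can go down and target genes up, seemingly without NLK. Since other groups' findings conflict, I'll first look for it in the parental line across 0, 0.05, 0.1, 0.2 and 0.4 M, at one density for 20 minutes.

If the dip is there, I'll compare all three lines at 0.1 M, adding 222 µL of 1 M sorbitol in medium to 2 mL, with volume-matched controls. The knockouts should lose both the dip and the induction of CTGF and CYR61, and I'll base my recommendation on whether they do.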